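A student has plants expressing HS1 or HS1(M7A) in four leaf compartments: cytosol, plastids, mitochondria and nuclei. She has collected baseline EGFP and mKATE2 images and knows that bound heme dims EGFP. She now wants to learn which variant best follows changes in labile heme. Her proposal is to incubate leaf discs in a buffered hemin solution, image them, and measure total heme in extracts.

**Question 1. What could she conclude if hemin left every ratio unchanged?**

She could conclude very little. With no surfactant in the bath, treated divided by mock can be close to 1 even in the cytosol. Inadequate uptake is the probable reason, although it has not been shown directly. Such an outcome would not prove saturation, a defective sensor or exclusion by organelles. Extracts would not settle the matter, because they include hemin stuck to the leaf surface.

**Question 2. How should she change and measure labile heme?**

She should act on the pathway that makes it.

1. Cut discs from leaves of the same age on at least three plants, because young leaves have more labile heme, particularly in plastids.
2. Supply the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4. Incubate for about 24 hours without light.
3. Treat separate discs for 24 hours with 0, 125, 250 and 500 µM gabaculine to suppress ALA formation. Extend the range if needed.
4. In every region, calculate R = summed EGFP intensity / summed mKATE2 intensity.
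5. Divide R by the mock value for the same variant and compartment.
6. Plot untreated R against mKATE2 brightness to look for dependence on expression.

**Question 3. What would justify choosing a variant?**

ALA should push the normalized ratio below 1, gabaculine should push it above 1, and the baseline should be unrelated to expression. She should judge this in cytosol, plastids and mitochondria, since nuclei are nearly unresponsive. The variant with the clearer dose responses wins, and that is often HS1. Total heme need not change, and the ratios do not give concentrations.

The evidence is limited to tobacco and Arabidopsis leaves, and other groups' findings vary. She should therefore test hemin and ALA together in parallel dishes, taking a response to ALA alone as a sign of a delivery problem.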